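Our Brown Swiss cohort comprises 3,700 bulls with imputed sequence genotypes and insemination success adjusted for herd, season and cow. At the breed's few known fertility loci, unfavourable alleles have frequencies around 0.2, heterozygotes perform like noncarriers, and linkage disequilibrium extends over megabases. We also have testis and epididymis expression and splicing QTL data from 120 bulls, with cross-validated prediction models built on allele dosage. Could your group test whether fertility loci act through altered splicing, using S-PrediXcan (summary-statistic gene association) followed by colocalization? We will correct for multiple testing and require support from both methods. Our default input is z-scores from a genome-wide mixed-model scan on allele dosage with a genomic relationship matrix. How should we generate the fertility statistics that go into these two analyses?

With an unfavourable allele frequency of 0.2, about 148 of the 3,700 bulls should be homozygous and 1,184 heterozygous. Since heterozygotes perform like noncarriers, a dosage regression assigns an effect to eight unaffected carriers for every affected bull. The fraction of a recessive locus's variance that it captures is 2q/(1 + q), here one third.

For an illustrative homozygote deficit of 0.6 standard deviations, the expected z-score is about 7.1 with recessive coding but 4.1 with dosage, before allowing for relatedness. These fall on opposite sides of a genome-wide threshold near 5.5. The relationship matrix cannot restore the lost signal, and requiring support from both methods does not help when both inherit it. Unknown loci may still be additive, so the dosage scan remains useful.

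The splicing models can stay additive, because splicing may change with each allele copy while fertility falls only below a threshold of functional transcript. However, S-PrediXcan assumes that z-scores are correlated as dosages are. At this frequency, a dosage correlation of 0.7 becomes about 0.56 between homozygote indicators, so simply substituting recessive scores would miscalibrate the test. With matching covariances it tests association, although its effect size loses the usual interpretation.

Colocalization can compare recessive fertility signals with additive splicing signals, provided any fine-mapping also uses matching correlations. Megabase linkage disequilibrium and only 120 tissue donors may leave neighbouring variants inseparable, so agreement will nominate splicing mechanisms without proving mediation.

The fertility statistics should therefore come from a recessive mixed-model scan on imputed minor-allele homozygote probabilities, alongside the dosage scan, retaining the relationship matrix. Carry both sets through both analyses, using variances and correlations from recessively coded genotypes for the recessive scores, and extend the multiple-testing correction across both models.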